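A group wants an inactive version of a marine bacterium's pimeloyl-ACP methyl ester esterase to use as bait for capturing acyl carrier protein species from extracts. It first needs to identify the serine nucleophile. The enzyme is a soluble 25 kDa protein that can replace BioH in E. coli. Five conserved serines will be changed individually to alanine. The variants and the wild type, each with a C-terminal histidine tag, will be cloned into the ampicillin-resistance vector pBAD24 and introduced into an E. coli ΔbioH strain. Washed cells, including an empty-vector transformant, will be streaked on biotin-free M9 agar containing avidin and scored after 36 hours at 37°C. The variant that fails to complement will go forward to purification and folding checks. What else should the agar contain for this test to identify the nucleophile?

My first thought is arabinose, since pBAD24 uses the arabinose promoter, along with ampicillin and a carbon source. But I need growth to distinguish a dead enzyme from a merely impaired one, so how much expression do I want?

E. coli needs only trace biotin, so very little esterase activity should suffice. Leakage from a multicopy plasmid could well supply it. Strong induction risks letting a trace of activity in the nucleophile variant support growth, although losing that serine usually cripples a hydrolase. It also risks toxicity, because an abundant foreign esterase might aggregate or attack other substrates. An active variant could then fail to grow and look like the one I want. Solubility argues against aggregation, but the ability to replace BioH doesn't tell me that induction is either necessary or harmless.

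Could leakage be too low instead? It could, particularly for a variant missing a structural serine. Glucose would make that worse by repressing the promoter, so I prefer glycerol. Arabinose as the sole carbon source would force induction, and many laboratory strains cannot use it anyway. The later folding checks would catch a grossly misfolded variant, but not a sound one that was poorly expressed.

Biotin carryover is already covered by washing, avidin and the empty vector, and avidin should also limit cross-feeding. The tagged wild type will show whether the tag is tolerated.

I would add about 0.2% glycerol and 100 µg/mL ampicillin, with any supplements the strain requires, and leave arabinose out of the scoring plate. My one precaution is a parallel plate with 0.02% arabinose, in case the wild type grows poorly or several variants fail uninduced. I am moderately confident that basal expression will support the wild type and four variants, leaving the likely nucleophile variant resembling the empty vector.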